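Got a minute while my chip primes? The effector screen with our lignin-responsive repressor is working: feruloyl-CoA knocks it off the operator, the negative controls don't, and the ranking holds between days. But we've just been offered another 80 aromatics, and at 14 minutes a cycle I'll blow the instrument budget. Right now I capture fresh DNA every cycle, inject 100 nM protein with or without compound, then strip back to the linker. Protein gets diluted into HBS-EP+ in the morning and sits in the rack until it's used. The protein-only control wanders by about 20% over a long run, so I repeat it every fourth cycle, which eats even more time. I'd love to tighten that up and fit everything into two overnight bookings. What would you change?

I'd stop stripping the DNA every cycle. Capture it once and remove just the protein with 30 to 60 seconds of 1 M NaCl, which should leave the duplex intact. Try ten control cycles first, checking that baseline and binding recover. If protein lingers, try 2 M NaCl or a brief feruloyl-CoA pulse. With 60 seconds of binding and minimal dissociation, you should manage roughly seven minutes a cycle, recapturing when the DNA level falls by about 10%.

The wandering control is most likely dilute protein sticking to vials or losing activity in the rack. Compare the morning's dilution with a fresh one to check. Make it up just before the run in low-binding plastic with 0.1 mg/ml BSA, seal it and cool the rack. Check that feruloyl-CoA still works, since BSA binds some aromatics. If the response instead tracks DNA loading, normalise to that. If it still wanders and your repressor is a MarR protein with a cysteine, it may be oxidising, since HBS-EP+ has no reductant. See whether 1 mM TCEP in the running and dilution buffers steadies it (DTT can attack CoA thioesters).

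Once it's steady, run the control every eighth cycle and interpolate between controls, with feruloyl-CoA at the start and end. Match DMSO throughout if you use it. About 95 cycles would take 11 hours, leaving the second night for repeats and dose responses.

If salt regeneration fails, keep your current cycle and screen pools of four, then split the positives. Treat negative free acids cautiously, since your repressor may only recognise their CoA thioesters.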